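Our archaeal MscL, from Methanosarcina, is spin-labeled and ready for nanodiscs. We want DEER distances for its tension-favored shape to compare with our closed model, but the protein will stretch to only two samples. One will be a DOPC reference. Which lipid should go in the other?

Most people would choose short DMPC to match a flattened channel, but bulk thickness can mislead in discs. Use DSPC, which expands E. coli MscL where DMPC leaves it closed. Although DSPC melts near 55 °C, assemble for 40 minutes at room temperature and remove detergent overnight at 4 °C. Use the same scaffold for both samples. Before any imaging, check that the DSPC distances depart reproducibly further from your closed model than the DOPC distances do. That check matters because the effect is known for only one channel.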